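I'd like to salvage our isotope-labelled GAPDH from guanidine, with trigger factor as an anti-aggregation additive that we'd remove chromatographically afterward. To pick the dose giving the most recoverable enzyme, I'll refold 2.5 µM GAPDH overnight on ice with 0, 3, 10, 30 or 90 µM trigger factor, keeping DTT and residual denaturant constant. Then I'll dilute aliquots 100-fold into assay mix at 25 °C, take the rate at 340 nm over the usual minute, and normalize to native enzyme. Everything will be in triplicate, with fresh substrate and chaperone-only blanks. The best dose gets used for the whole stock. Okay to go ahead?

Residual guanidine can inhibit refolding, and DTT governs the state of the catalytic cysteine, but both are constant across doses. Fresh substrate limits errors from decomposition, and chaperone-only blanks cover contaminating activity or drift at 340 nm. None of these is likely to distort the ranking.

Trigger factor prevents aggregation by binding incompletely folded chains, and that same binding can delay their folding and assembly into active tetramers. At 30 or 90 µM it is in twelvefold or thirty-sixfold excess, so a released chain may be recaptured before it progresses. Ice suppresses aggregation, but also slows folding and assembly. Even after a night, the high-dose tubes could therefore contain much soluble, recoverable GAPDH that is still bound and inactive.

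Dilution into the assay then does more than bring the rate into range. It lowers the chaperone concentration a hundredfold and warms the sample, favoring release and restarting folding just as measurement begins. One minute is probably too short for that process, particularly when subunits must find partners at only 25 nM. The rate would mainly report enzyme that was already active. A low or intermediate dose could appear best even though a higher dose had preserved more protein, and neither triplicates nor normalization to native enzyme would reveal the bias.

The real stock will undergo chromatography and have much longer to mature. High doses are not guaranteed to win there either, since GAPDH that remains bound could leave with the chaperone. The comparison therefore needs to include release and separation before the labelled material is committed.

Keep the dose series, but do not choose from the immediate reading. Take a small portion of each mixture through a scalable workup, diluting and warming to 25 °C in reducing buffer, sampling with the one-minute assay until activity plateaus, and then removing trigger factor by the intended chromatography. Use the dose that yields the most total activity after removal, and process the whole stock the same way.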